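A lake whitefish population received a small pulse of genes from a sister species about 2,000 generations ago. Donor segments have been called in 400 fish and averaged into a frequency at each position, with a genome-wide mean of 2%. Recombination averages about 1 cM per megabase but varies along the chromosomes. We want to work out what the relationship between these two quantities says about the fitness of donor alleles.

After t generations at r Morgans per base, tracts span roughly 1/(tr) bases, here 50 kb. Ignoring false positives, the expected map is

observed frequency = true frequency × d,

where d is the fraction of donor sequence detected. Sample size does not appear, so more fish cannot remove d.

Two consequences follow. Because d depends on the caller and posterior threshold, maps can correlate poorly across tens to hundreds of kilobases, converging only over several megabases. Because d rises with tract length, it falls with r. Even uniform ancestry would then correlate negatively with recombination, opposing the positive correlation that purging creates.

We must therefore vary d and separate scales. Build evenly gridded maps using several callers, thresholds and mean posteriors. At every position, take half the difference between adjacent block means, doubling the block width successively. These are maximal overlap Haar wavelet coefficients. At each width, correlate them between maps, then with recombination, using length-weighted chromosomes and a chromosome jackknife.

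Interpret fitness only where all versions concur. A real negative relationship remains possible, but at fine scales suspect d first.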